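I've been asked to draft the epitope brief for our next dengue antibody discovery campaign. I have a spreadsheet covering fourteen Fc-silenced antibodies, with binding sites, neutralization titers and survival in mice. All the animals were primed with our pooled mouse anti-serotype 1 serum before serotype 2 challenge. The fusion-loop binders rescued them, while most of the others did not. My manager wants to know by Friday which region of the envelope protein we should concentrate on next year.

An epitope's apparent value can change with the serum that drives the disease. Rescue seems to involve competition with the enhancing antibodies, so my spreadsheet may mostly show what competes well with a mouse repertoire. Recommending only the fusion loop could exclude sites useful in patients. Sorting by neutralization won't help, because that tracks protection mainly within an epitope class.

I need at least two human primary-infection sera, neither from serotype 2. I'll find each one's enhancement peak on K562 cells, preincubate virus at that dilution, and add our antibodies before the cells. My score is the percentage infected at 48 hours with antibody, divided by that with serum alone. Under roughly 0.5 at 1,000 ng/mL is encouraging, though that threshold is poorly established.

The deciding experiment is survival with those same sera, individually dose-piloted, with nonbinding, known-protective and nonimmune-serum controls. The earlier losers go back in, and I'll check my scores against the outcome. Friday's brief will exclude no epitope yet, and will say that neither model is clinically validated.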